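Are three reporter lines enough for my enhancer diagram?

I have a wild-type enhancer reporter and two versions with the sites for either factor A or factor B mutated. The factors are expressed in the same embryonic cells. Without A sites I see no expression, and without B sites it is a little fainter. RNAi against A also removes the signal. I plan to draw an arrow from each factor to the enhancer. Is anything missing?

You need a fourth line with both sets of sites mutated. Everything you describe could also happen if B is a strong repressor that A normally holds in check. That includes the RNAi result.

Stain all four lines together and normalize each expression domain to a co-stained reference. Scaling embryos to their own maxima would hide overall changes. Then ask what losing B sites does with A sites intact (B mutant minus wild type) and with them gone (double minus A mutant).

Your first difference is slightly negative. A clearly positive second difference would indicate counter-repression, so you would draw a bar from B to the enhancer and a bar from A onto that repression. A could still activate as well. Ordinary repression would make both differences positive. If the double stays blank, an arrow from A is reasonable, although an untested repressor remains possible.

The evidence for this arrangement is narrow, and its frequency is unknown. The fourth line tests it in your enhancer, so hold off on both arrows until then.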